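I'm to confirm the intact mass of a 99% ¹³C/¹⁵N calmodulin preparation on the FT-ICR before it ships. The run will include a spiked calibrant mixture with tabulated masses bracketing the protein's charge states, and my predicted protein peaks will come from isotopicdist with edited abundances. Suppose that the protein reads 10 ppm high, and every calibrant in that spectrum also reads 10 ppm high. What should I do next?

A highly labeled protein that disagrees with isotopicdist would ordinarily make me question the prediction. Near full enrichment, the edited simulator can misplace protein peaks by more than 15 ppm, so good calibrants alongside a displaced protein would send me to the software.

In this case the calibrants are displaced too. Their masses come from a reference table and never pass through my script, so no simulation error could move them. They are off in the same direction and by the same amount as the protein. The mass axis is wrong, whatever made it drift, and ordinary recalibration is the right response.

1. I'll save the original spectrum so that the correction can be traced.
2. I'll select clean, well-resolved calibrant peaks on both sides of the protein signals and confirm their charge states and reference values.
3. I'll calculate each error as (observed m/z − reference m/z) ÷ reference m/z × 1,000,000. At m/z 1,200, a 10 ppm excess is 0.012.
4. I'll refit the instrument's calibration using those peaks, holding one calibrant back as an independent test. The protein stays out of the calibration because it is the thing I'm trying to measure.
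5. I'll confirm that the fitted calibrants and the withheld one now fall within 1 ppm. If they don't, I'll recalibrate the instrument with fresh standard and acquire the spectrum again.
6. I'll apply the calibration to the whole spectrum, pick the protein peaks again, and compare them with the prediction. Since protein and calibrants share the offset, I expect the correction to remove it from both.
7. I'll record the calibrants used and the errors before and after correction, and let the facility manager know about the drift.

I'll book the time for recalibration and put the mass from the corrected spectrum on the shipping sheet.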